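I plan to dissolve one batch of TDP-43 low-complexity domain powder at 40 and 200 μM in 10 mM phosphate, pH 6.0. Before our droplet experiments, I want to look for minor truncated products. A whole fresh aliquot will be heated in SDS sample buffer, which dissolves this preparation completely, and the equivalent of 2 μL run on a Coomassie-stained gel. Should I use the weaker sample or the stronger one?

Choosing the higher concentration of a sticky protein does give me pause, because materials that associate with themselves can return less signal when crowded. This domain is an example. It fuses best near 40 μM, stalls as tiny droplets at higher concentrations, and at 200 μM can actually become cloudier on dilution. Your stronger sample may well be stalled.

That can mislead you only if the measurement depends on the state of the droplets. You will dissolve the entire aliquot in SDS, so every chain reaches the gel whether its droplet could fuse or not. Detecting a minor fragment then depends on the mass loaded, and the stronger sample supplies five times as much. Use the 200 μM sample and look for faint bands beneath the main one.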